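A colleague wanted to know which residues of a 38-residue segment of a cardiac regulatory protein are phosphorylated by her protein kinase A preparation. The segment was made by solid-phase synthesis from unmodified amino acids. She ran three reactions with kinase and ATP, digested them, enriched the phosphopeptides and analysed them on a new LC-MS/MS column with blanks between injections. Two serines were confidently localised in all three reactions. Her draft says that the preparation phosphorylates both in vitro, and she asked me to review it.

Her reading is sound. Lists like this become doubtful when the substrate has been expressed in bacteria. Such material may be phosphorylated in the host or bring a contaminating kinase with it, and can give sporadic sites with ATP alone. Experience varies between laboratories, so anyone using an expressed substrate should check with at least three kinase-free reactions processed identically.

This segment, however, was chemically synthesised from unmodified amino acids. It has never been inside a cell, so it had no host to phosphorylate it or contribute enzymes. Carryover is already covered by her column and blanks. There is no reason to delay the draft for a series of substrate background measurements, and the ordinary review can go ahead.

1. Confirm that the search included the sequences of both the segment and the kinase, with variable phosphorylation on serine, threonine and tyrosine. This keeps the enzyme's own phosphopeptides from being misassigned.

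2. Check that the identifications pass the stated false discovery threshold, and look at the spectra for fragment ions that distinguish each serine from neighbouring candidates.

3. Combine all peptides covering each residue, including missed cleavages, and report that each site was found in three of three reactions.

4. Map the sequence coverage. Any candidate residue in an unobserved stretch should be described as untested, and examined independently if it matters.

5. Keep the claim at its present scope. Peak heights would not show which serine is preferred, since that requires occupancy measurements. A statement about heart cells would require evidence from cells.

Provided that the routine checks in the first two steps hold, both serines can be assigned directly to the kinase preparation. I recommend keeping her sentence as written and adding the coverage map to the figure.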